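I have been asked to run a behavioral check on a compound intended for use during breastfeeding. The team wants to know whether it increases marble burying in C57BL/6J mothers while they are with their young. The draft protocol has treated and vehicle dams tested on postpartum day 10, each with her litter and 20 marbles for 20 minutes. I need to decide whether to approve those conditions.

My first thought is that the controls will hardly bury anything. With pups beside them, these dams cover about one marble, and often none. If I were looking for a reduction, I would have to take the litter out to get a baseline that could fall.

But the team is asking about an increase. A control score near one leaves about 19 marbles of room in that direction. They also want to know what a mother does while she is with her young. Separation would raise the baseline and answer a different question.

So I need only the ordinary precautions. I will randomize the dams, match litter sizes, use 5 cm of sawdust throughout, and keep marbles clear of the nest. Someone blind to treatment will count those at least two-thirds covered. Since I expect many zeros among controls, I will plot every dam's count and compare the groups with a permutation test.

I am approving the protocol with the pups left in, and will report the outcome as burying with the litter present.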